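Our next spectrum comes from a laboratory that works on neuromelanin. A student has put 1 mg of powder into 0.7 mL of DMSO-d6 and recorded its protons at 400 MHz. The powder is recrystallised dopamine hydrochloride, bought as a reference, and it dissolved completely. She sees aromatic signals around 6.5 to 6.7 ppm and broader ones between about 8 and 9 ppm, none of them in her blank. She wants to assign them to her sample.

Can she go ahead? Think about when a blank would be inadequate. With pigment isolated from brain, only about 5% enters solution, and traces released by the undissolved solid can look as strong as the pigment itself. That is why we extract such a pellet repeatedly and measure diffusion before believing an aromatic peak.

But look at what is in this tube. It is a purified small molecule, and all of it dissolved. Nothing has enriched the impurities relative to the main compound, so a trace in the bottle remains a trace in the spectrum. There is not even a pellet to extract.

She should therefore assign it in the ordinary way. She marks residual DMSO and water using the blank, then checks shifts, splittings and integrals against a reference spectrum. The aromatic signals should account for three protons, and the broader downfield signals fit the exchangeable ammonium and hydroxyl protons. One solution and a routine acquisition answer her question.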